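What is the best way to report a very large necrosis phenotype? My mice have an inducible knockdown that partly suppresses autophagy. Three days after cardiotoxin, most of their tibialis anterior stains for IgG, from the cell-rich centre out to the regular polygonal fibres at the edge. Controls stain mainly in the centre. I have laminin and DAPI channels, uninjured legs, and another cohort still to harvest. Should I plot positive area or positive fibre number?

Either plot could badly overstate necrosis, because those polygonal fibres may be alive. IgG records a breach in the membrane, and autophagy-attenuated muscle can apparently recover from very widespread leakage. Cytoplasmic dystrophin or nNOS will not settle it, as both turn up in leaky and dying fibres.

Have someone code your slides, and use each group's uninjured legs to set the staining cutoff and expected fibre size. Then inspect the positive fibres throughout each section. Is the size normal, the outline regular, every nucleus peripheral and the neighbourhood clear of infiltrate? If so, mark the fibre leaky. Mark it necrotic if cells surround or invade it, usually with shrinkage or distortion. Plot both as percentages of all fibres per mouse, keeping unclear and regenerating fibres separate.

Harvest your remaining cohort around day 6, since support for this behaviour is sparse and your line may differ. If the edge holds full-sized, IgG-negative fibres with peripheral nuclei and a dystrophin rim, it probably survived. If it holds small fibres with central nuclei and embryonic myosin, it died and regenerated.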